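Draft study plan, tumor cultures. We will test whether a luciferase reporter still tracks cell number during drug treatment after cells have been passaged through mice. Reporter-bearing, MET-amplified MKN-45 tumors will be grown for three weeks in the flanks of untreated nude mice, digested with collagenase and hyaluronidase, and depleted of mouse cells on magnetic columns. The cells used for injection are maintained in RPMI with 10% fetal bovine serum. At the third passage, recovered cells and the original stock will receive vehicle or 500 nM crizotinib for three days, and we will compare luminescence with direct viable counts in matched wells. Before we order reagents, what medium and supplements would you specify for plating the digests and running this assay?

What you are recovering is an established line that already grows in RPMI with serum, after only three weeks in untreated mice. Since you want to compare it with its own parent stock, the straightforward choice is the medium it came from.

If that choice ended up misleading you, the most plausible route would be mouse fibroblasts slipping through the columns and expanding in serum. They would add to viable counts without producing light, and would largely survive crizotinib, making the reporter appear to overstate the response. However, MKN-45 grows vigorously and you are depleting mouse cells first, so I would expect little stroma by the third passage.

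Poor recovery without special supplements seems less likely still. These cells have ligand-independent MET signaling, and a short stay in a flank gives them little reason to acquire new requirements. A richer primary tumor medium could actually hurt, because EGF or FGF can signal around inhibited MET and shrink the drug effect you need. HGF is unnecessary, and a ROCK inhibitor would add a variable without solving an evident problem.

Crizotinib might lower light output per cell by changing cell size, ATP or promoter activity, but detecting that is the purpose of your experiment. For the same reason, leave out any reporter selection antibiotic, which could eliminate cells that silenced the construct in the mouse and hide the change you are looking for.

I would order RPMI 1640 with 2 mM glutamine, 10% fetal bovine serum from a single lot, and ordinary penicillin and streptomycin, with no added growth factors. Use it from plating through the assay for both populations, with matched DMSO in the vehicle and drug wells. Keep the floating cells at medium changes and in both readouts, since MKN-45 attaches only partly, and check the mouse cell fraction once at the third passage with a species-specific stain. I am confident this medium will support recovery and a fair comparison, whichever way the reporter result falls.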